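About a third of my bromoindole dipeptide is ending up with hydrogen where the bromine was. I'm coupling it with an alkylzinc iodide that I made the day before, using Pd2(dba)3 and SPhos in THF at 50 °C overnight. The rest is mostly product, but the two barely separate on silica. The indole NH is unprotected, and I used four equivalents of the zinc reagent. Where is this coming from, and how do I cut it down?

Most likely it's beta-hydride elimination from the alkyl group on palladium, giving a hydride that replaces your bromine. Switch SPhos to CPhos (2 mol% Pd2(dba)3, 8 mol% ligand), which speeds reductive elimination, and run at room temperature, stopping once the bromide is gone. Pd-PEPPSI-IPent is a good alternative.

Leftover zinc metal may also insert into the bromide, with the indole or amide NH then protonating it. Use fresh, filtered, titrated reagent, adding about three equivalents slowly.

To distinguish them, check the crude for alkene matching the amount of by-product, which supports elimination, and run a palladium-free control, where debromination implicates zinc. If it persists, Boc-protect the indole, which also makes it couple more readily.

For the mixture you already have, reversed-phase C18 should separate the two better than silica.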